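Reading hastily, I'd have assumed that a cortical neuron unlabelled by tracer from lower brain regions must project within the forebrain. But small injections in young mice miss the earliest-born neurons. Classifying by absence of label assigns that whole group by default, and can reverse the apparent birth order.

My other reading concerned mouse hearts just after infarction. A fluorescent reporter of fibroblast activation stays dark in most cells that already contain the activation protein, probably because it lags. The "inactive" fraction is therefore contaminated. In each case a tool is credited with full coverage, and whatever it misses lands in the wrong category.

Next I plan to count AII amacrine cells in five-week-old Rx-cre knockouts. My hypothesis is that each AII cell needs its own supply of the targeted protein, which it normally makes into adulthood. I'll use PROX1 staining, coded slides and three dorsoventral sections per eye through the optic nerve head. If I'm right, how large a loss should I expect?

I was about to write "all of them", but that credits Cre with full coverage. An unrecombined cell would enter my mutant column just as a dark fibroblast enters the inactive tube. Observed loss should be roughly true loss multiplied by the fraction recombined. If that fraction were 60%, an absolute requirement would appear as a 60% loss, and I might invent a resistant subtype.

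The tracer's gaps follow birth date and the reporter's follow time. Mine may follow position: Rx-cre can delete fully in nasal retina and only patchily elsewhere. My sections would bypass the one clean region.

That pattern is thinly documented, so I'll map the protein in our own wholemounts, marking orientation and left or right at collection. If it holds, I'll cut nasotemporally and report nasal fields separately against matched controls. There, my hypothesis predicts almost no AII cells. I'll co-stain any survivors elsewhere, which should all retain the protein.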